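Dear student,

A biochemist naturally assumes that if a compound fails to stop one protein pulling down another, it is no inhibitor. Yet some lysine-covering molecular tweezers inhibit well in solution and fail on Sepharose beads. They cling to the resin, perhaps lowering their free concentration or anchoring the prey protein there.

Someone fishing for a DNA-binding factor makes a similar assumption, that whatever the DNA beads catch has recognised the sequence. In fact, nonspecific binders crowd the list, and some real factor lands even on mutant control beads. In both cases, unintended attachment to a solid gets read as evidence about a specific interaction.

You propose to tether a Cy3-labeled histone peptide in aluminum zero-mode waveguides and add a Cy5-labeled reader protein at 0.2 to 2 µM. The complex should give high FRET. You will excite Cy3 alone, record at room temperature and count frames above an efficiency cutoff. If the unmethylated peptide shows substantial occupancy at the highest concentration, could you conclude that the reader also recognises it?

Your solid is the waveguide, and the reader could settle on it as those molecules settle on beads. In protein–RNA experiments, protein on the surface brightens the acceptor channel even under donor-only excitation, with no loss of donor. If yours behaves likewise, efficiency will cross the cutoff while the peptide sits empty, and you will report recognition that never occurred. To find out, inspect the raw channels for acceptor rises without donor dips, including with an unrelated peptide and 2 µM reader.

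Unlike a bead eluate, your trace can distinguish the two kinds of attachment. Correct background and bleed-through, exclude donor blinks and bleaching, and take the median of each molecule's upper donor plateau as D0. Combine acceptor A and donor D as A × (D − D0)², and choose one threshold per trace, between baseline and clearly anticorrelated events. Believe in recognition if such events remain for the unmethylated peptide and are essentially absent for the unrelated one.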